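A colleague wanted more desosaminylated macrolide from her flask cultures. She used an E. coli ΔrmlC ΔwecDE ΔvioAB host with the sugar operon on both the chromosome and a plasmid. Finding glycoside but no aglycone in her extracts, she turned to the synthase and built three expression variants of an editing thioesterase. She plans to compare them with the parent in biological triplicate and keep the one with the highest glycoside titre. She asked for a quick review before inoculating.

Complete glycosylation can conceal a large loss of polyketide output when an introduced sugar pathway shares its TDP-linked precursor with competing host enzymes. In such strains, removing the competitors can matter much more than improving the synthase. Her host, however, already lacks rmlC, wecDE and vioAB, so those drains are gone, and extra sugar genes are in place too. The synthase is the sensible next target. Her parent control, replication and selection on absolute titre are all appropriate, and she should inoculate as planned.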